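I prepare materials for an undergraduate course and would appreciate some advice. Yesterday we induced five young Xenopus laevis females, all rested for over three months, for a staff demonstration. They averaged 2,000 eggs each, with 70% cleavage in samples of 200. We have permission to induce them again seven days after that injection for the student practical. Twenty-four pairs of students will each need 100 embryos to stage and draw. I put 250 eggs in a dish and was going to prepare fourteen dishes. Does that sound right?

Prepare at least 22 dishes. Fourteen would just do at yesterday's cleavage rate, but eggs from a second induction may fertilise less well, and you could end up with about 1,600 of the 2,400 embryos you need.

1. List each female's egg count and cleavage proportion from the demonstration. These are your starting values.

2. Expect the same total, about 10,000 eggs. Although oocytes grow slowly, the ovary contains them at all stages, and last week's ovulation should not limit this clutch.

3. Multiply the first cleavage proportion by 0.65. Your planning value is 0.65 × 0.70 = 0.455. This adjustment matters most.

4. Divide the embryos required by that value. You need 2,400 / 0.455, or about 5,300 eggs, which rounds up to 22 dishes. Have enough sperm for these and some spares.

5. Compare that requirement with the supply. Your five frogs should cover it comfortably. If you needed more eggs than they lay, you would have to add females.

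6. Use all five and label dishes by mother. Both clutch size and cleavage vary greatly, and separate dishes let you set aside a failed clutch.

7. Score cleavage as soon as it is clear, well before the students arrive, and inseminate more eggs from the better females if necessary.

8. Give the frogs their three-month rest. The second ovulation is an additional stress, and this plan does not extend to weekly use.

You can be more confident about the egg supply than about the drop in cleavage. The factor is deliberately cautious, and it is uncertain how well it applies to high starting rates. Over several rounds, divide your mean second-session cleavage by your mean first-session cleavage and use that instead. Where possible, fertilise eggs from rested females with the same sperm that day, which will show whether a poor result was simply a bad day.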